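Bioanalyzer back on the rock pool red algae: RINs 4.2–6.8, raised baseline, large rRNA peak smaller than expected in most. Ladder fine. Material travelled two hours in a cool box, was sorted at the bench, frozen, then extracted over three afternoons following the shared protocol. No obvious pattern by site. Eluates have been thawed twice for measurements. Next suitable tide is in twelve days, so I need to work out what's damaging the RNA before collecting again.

My best bet is damage before lysis, either during transport and sorting or from thawing while weighing and grinding. Extraction RNases come next. Two eluate thaws rarely harm clean RNA. Plastid rRNA can lower algal RINs, but your raised baseline suggests real degradation.

First, compare RIN with extraction afternoon and sorting order. A decline with sorting order implicates handling, while one bad afternoon implicates extraction.

Then split some leftover frozen tissue. Extract half as before, and grind 50 mg of the rest under liquid nitrogen, straight into lysis buffer with fresh reducing agent. Process an easy control, such as fresh seedlings, alongside. Improvement points to thawing or extraction technique, while a degraded control means replacing reagents. If only the algae stay poor, either they were damaged before freezing or the protocol doesn't suit them. Any fresh red alga, frozen immediately, will help separate those.

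If that also fails and the shared protocol uses CTAB with LiCl precipitation, try guanidine lysis and a silica column. It inactivates RNases quickly and often gives more intact RNA from reds, including agar producers such as Gelidium. Reds vary, and Chondrus can yield more with CTAB, so compare both on one batch of powder.

To check the eluates, hold an aliquot at 37 °C for an hour and run it beside one kept on ice. Further degradation indicates RNase carryover, so add a chloroform extraction or column cleanup.

Next tide, sort on the shore, blot and freeze within minutes in a dry shipper or dry ice, with RNAlater as the fallback. Pack single-extraction portions so nothing needs thawing.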